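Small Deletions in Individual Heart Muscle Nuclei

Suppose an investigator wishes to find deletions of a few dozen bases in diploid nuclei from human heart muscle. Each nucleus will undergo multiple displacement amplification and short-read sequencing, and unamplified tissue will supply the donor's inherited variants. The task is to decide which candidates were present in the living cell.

Real deletions travel with one allele of a nearby heterozygous SNP, but insisting that every read agree can be expensive. The requirement serves single-nucleotide variants well, yet in amplified human neurons it removes nearly a third of known germline deletions that can be phased.

Begin with a few nuclei and calculate the fraction of phaseable inherited deletions recovered under complete agreement. Repeat while excusing one reference-looking read on the deleted haplotype, still accepting no deletion reads on its partner. In neurons, this rescues about half the missed deletions. Because it also increases false calls, it must be accompanied by a supporting-read cutoff that keeps estimated false discoveries below 10% in each nucleus.

Is this certain to work in heart muscle? No. The figures apply to neurons at about 45× with BWA-mem alignment, and even there some 15% are still missed. Nor has the accuracy of excusing two or more reads been established.

Let the inherited deletions decide. Retain complete agreement where it sacrifices few, and use the one-read exception with per-nucleus error control where it brings back substantially more.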